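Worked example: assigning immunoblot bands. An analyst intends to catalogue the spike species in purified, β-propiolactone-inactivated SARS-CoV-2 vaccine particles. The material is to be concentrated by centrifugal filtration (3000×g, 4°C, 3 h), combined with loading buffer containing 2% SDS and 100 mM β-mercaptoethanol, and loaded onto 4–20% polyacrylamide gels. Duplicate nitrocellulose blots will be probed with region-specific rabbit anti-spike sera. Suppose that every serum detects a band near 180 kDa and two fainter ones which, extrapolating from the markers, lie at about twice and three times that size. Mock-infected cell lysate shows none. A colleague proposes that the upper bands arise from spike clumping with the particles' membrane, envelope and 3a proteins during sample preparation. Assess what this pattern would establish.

Your 180 kDa band fits full-length glycosylated spike. Recognition by every region-specific serum, with nothing in mock lysate, is good evidence that the upper bands also contain spike, probably as whole chains.

Your colleague's suggestion has a reasonable basis, since hydrophobic coronavirus proteins, especially membrane protein, can aggregate in SDS when heated. However, membrane, envelope and 3a proteins are only about 25, 10 and 31 kDa. Adding 180 or 360 kDa would take many copies, and variable recruitment should give a smear, a closely spaced ladder or material stuck in the well. Two discrete bands at roughly whole multiples of spike would require oddly specific combinations. Spike is already a homotrimer, so incomplete dissociation or a little cross-linking explains them much more simply.

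Sizing beyond the markers is imprecise, particularly for glycoproteins, so you could not exclude a small attached partner. That uncertainty is unlikely to overturn an ordered series of three bands, though it does rule out quoting exact masses.

I would catalogue these as full-length spike monomer and probable SDS-resistant spike dimer and trimer, with apparent sizes marked as extrapolated. The pattern gives no positive support for mixed aggregates. It also does not establish what holds the oligomers together or their abundance on intact particles. If their composition needs formal confirmation, you could probe parallel blots for the three smaller proteins, but the working assignment does not need to wait for that.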